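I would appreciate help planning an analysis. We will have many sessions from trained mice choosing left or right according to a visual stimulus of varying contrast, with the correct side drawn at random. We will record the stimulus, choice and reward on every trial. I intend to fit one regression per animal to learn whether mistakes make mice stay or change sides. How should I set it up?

Plan to separate trials by engagement. In head-fixed male C57BL/6J mice turning a wheel, a pooled fit shows error repetition, while trials classed as engaged lean toward switching. The likely reason is that disengaged mice keep choosing one side regardless of the stimulus. If your preparation differs, check that the pattern holds.

Begin with the pooled fit. Within each session, let win_k be the choice k trials back (right +1, left −1) if rewarded, and zero otherwise. Define err_k likewise for errors. For each mouse, fit seven lags:

logit P(right) = bias + contrast terms + Σ(a_k·win_k + b_k·err_k).

Negative b_k means switching. Look for positive error weights that barely fade with lag, and for repetition that rises over consecutive errors. These are best treated as side bias. Session intercepts cannot absorb episodes of bias within a session.

Next, infer engagement trial by trial. A workable tool is a GLM-HMM, a hidden Markov model with a logistic choice model in each state. Give it stimulus and bias inputs and use multiple initialisations. Start with two states, comparing one to four on held-out sessions. Recognise engaged states by their steep psychometric curves, never by their error weights. Assign trials at a posterior probability of 0.8, and check nearby thresholds.

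Refit the regression in each state, sorting both current and past trials by state while keeping the lags from the original sequence. Expect limited precision, since only about a seventh of all trials will be engaged errors.

Finally, simulate mice that move between states but have no history effects, and put them through everything, including state fitting. Removing repetitive runs could create some switching by itself, and the simulations show how much.

Report the state-specific and pooled weights together, and conclude that engaged mice switch only if their switching exceeds the simulated amount.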